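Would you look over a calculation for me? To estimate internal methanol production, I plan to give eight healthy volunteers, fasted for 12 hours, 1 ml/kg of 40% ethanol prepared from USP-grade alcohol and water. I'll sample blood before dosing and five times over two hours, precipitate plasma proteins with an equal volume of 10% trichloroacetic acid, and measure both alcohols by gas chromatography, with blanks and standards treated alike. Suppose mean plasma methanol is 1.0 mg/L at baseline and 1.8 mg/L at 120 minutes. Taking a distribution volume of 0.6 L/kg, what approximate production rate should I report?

Let's follow the methanol, starting in the cup. Could the drink supply the rise? We give 0.4 mL/kg of pure ethanol, and the USP limit for methanol is 200 µL/L. Even at that limit we deliver about 0.063 mg/kg, which raises the concentration by about 0.1 mg/L. That is only 13% of the observed 0.8 mg/L, and actual contamination is usually well below the limit. Explaining the whole rise would take nearly eight times the permitted amount.

Next, methanol from metabolism and gut bacteria enters body water, with fasting limiting any contribution from food. Where can it leave? Normally alcohol dehydrogenase converts it to formaldehyde, but our ethanol dose of about 0.32 g/kg competes for that enzyme. We would expect roughly 8–10 mM ethanol at the peak and around 4–5 mM at two hours, against a Km of roughly 1 mM. Most methanol oxidation should thus be suppressed throughout, and breath and urine remove little in two hours. Residual clearance makes our estimate somewhat low, and the ethanol measurements and intermediate methanol points will show whether the block fades.

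Then we move to the tube. Methanol stays in the supernatant when proteins precipitate, and the twofold acid dilution cancels because the standards are treated alike. With tubes kept capped, evaporation should be small, and any constant background released by the acid drops out when we subtract baseline.

So we have 0.8 mg/L over two hours, or 0.4 mg/L per hour, and multiplying by 0.6 L/kg gives about 0.24 mg/kg per hour. That is roughly 17 mg per hour for a 70 kg person. We should report it as an apparent endogenous production rate, estimated from net accumulation during ethanol inhibition. Even the worst permitted impurity would only lower it to about 0.21 mg/kg per hour.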